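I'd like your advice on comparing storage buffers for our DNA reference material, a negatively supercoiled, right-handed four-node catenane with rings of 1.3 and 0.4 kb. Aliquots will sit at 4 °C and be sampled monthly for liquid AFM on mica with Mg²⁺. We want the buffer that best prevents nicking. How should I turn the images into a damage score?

Any score will depend on how your material looks once it is pressed onto a support, and the property you care about is only one of the things shaping it. When a support flattens out that property's own mark, its main visible effect may be to suppress some other feature. Losing the property then adds structure where you expected less.

In your case, the mica will take away most of the plectonemic crossings. The remaining negative strain probably prevents the large ring from making a positive loop, which right-handed linking encourages. A nick would lift that restraint and let the crossings bunch. Were you to score open molecules as damaged, you could end up choosing the worst buffer.

Use a rise in the clustered fraction as your sign of damage, because under these conditions the nicked catenane clusters more than the supercoiled one. To set the scale, image fresh stock, a deliberately nicked portion and a few known mixtures, confirming the two extremes on a gel. Exchange every aliquot into the same deposition buffer, and use nicked and supercoiled unlinked plasmids to check that it leaves few plectonemes. For a supercoiled plasmid a little over 2 kb, expect around two crossings instead of ten.

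Sort the catenanes by crossing regions and emerging branches, with bins for taut, bow-tie and unclassified shapes too. Keep untraceable molecules in the tally, and prefer the buffer in which clustering rises least above that of fresh stock.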